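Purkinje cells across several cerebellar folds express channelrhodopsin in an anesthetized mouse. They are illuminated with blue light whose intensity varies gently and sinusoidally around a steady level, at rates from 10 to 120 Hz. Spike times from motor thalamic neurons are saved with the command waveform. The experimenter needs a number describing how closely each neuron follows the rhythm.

The drive here is light, which depolarizes Purkinje cells whichever way they face. An electric field across folded cortex can excite opposing populations on alternate half-cycles, producing downstream peaks that cancel, but illumination peaks everywhere together.

For gentle modulation, the thalamic firing rate is therefore approximately r(θ) = r₀[1 + m cos(θ − φ)], with modulation depth m and preferred phase φ. Averaging exp(iθ) over this distribution gives (m/2)exp(iφ). The ordinary phase-locking value, |mean(exp(iθ))|, thus estimates m/2 directly. Compute it at each frequency, and use the Rayleigh test if spikes are independent.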